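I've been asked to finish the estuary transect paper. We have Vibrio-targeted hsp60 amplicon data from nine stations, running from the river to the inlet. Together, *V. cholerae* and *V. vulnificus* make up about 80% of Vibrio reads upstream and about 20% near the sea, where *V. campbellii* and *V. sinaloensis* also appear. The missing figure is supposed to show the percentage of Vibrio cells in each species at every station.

What catches my eye is that both headline species carry hsp60 on each of their two chromosomes. They tend to be overrepresented in reads, possibly through those copies and primer affinity together. My seaward 20% could be around 10% of cells. Upstream, where they mostly compete with each other for reads, the inflation should be smaller. Halving every percentage would therefore misdraw the gradient.

I need counted cells of our main species, combined in one even mixture and in uneven mixtures resembling the two ends of the transect. All must go through our extraction and sequencing. After dropping off-target reads and merging each species' copies, I'll take e = read share / cell share from the even mixture. At each station I'll calculate r/e for every species, where r is its read share, and divide by the sum of those values.

Recovering the uneven mixtures is my test, since the evidence for this bias is slim and our cycling conditions may behave differently. Until then, the axis says "reads", and the caption calls both species probable overestimates.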